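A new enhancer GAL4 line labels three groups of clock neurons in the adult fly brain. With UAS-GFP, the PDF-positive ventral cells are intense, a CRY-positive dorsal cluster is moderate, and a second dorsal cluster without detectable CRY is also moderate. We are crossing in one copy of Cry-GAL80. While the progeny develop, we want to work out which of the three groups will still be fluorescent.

Let A be a cell's GAL4 and R its GAL80, both counted in binding equivalents. In a simplified model with tight binding, active GAL4 is max(A − R, 0). Fluorescence disappears only when that remainder falls below what gives detectable GFP.

Removing every CRY-positive cell assumes that R matches A wherever CRY occurs. However, staining suggests only that R exceeds zero, and the driver sets A independently. A Cry-GAL4 map is weaker evidence still, because amplification makes slight promoter activity visible.

It follows that the CRY-negative cluster, with small R, should stay green. The CRY-positive cluster, with moderate A, should darken. The ventral cells, with large A, may escape. DvPdf-GAL4 behaves this way with one Cry-GAL80 copy: the fifth s-LNv and CRY-positive LNd darken while PDF-positive s-LNvs persist.

The ratio explanation is unmeasured, and another driver may differ. Image the progeny beside siblings lacking GAL80, identify cells by PDF and PER staining, and score somata and projections. If ventral cells escape, raise R with a second copy or Pdf-GAL80, then image again.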